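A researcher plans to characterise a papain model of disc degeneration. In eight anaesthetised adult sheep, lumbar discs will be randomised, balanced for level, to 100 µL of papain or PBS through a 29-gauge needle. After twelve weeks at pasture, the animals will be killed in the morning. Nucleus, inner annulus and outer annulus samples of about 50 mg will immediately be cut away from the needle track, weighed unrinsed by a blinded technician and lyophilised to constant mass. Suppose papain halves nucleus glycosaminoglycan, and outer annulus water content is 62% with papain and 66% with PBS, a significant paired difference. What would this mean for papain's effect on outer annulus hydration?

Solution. Start by converting the percentages into water per unit of dry tissue. Controls hold 66/34, or 1.94 grams per gram, and treated samples hold 62/38, or 1.63. That is about 16% less water for the same dry mass, so any alternative explanation has to produce a substantial difference between discs in the same sheep.

The injection itself punctures the annulus and briefly pressurises the nucleus. However, a 29-gauge needle is very small relative to a sheep disc, controls receive the same puncture and volume, and sampling avoids the track. Anaesthesia, activity at pasture and time of death are shared within each animal, while spinal level is balanced.

Handling could matter because four percentage points of a 50 mg sample represent only a few milligrams. Yet immediate weighing limits evaporation, omitting the rinse prevents swelling and leaching, and blinding makes unequal treatment unlikely. Lyophilisation removes essentially only water, and drying to constant mass prevents differences in matrix density from appearing as differences in water content.

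Papain also cleaves proteins beyond aggrecan and may spread outside the nucleus, so it could alter the dry mass in the calculation. Simply removing solids would raise the water fraction, however, which is opposite to the result. Over twelve weeks, the annulus might instead lose proteoglycan and swelling pressure, carry more compression as the nucleus deflates, or lay down denser repair tissue. Each would be a real consequence of injecting papain, and each would leave tissue that is less hydrated per gram. Characterising the model does not require choosing among them.

The result therefore means what it appears to mean. Papain treatment lowers outer annulus water content by about four percentage points relative to PBS at twelve weeks, showing that its effects extend beyond the glycosaminoglycan-depleted nucleus. The direction can be accepted with good confidence, although eight animals leave the exact size less certain, and no additional control is needed to report it.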